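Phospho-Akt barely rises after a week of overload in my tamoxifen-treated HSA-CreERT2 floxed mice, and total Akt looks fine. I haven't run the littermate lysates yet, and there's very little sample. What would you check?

Run the littermates first, because a small rise may be normal. Akt phosphorylation can be subsiding by day seven, and overload can activate mTORC1 without much of it.

Put sham and overloaded samples from both genotypes on one gel at 15 to 20 µg per lane. Stain for total protein, then cut the membrane near 45 kDa, probing above for phospho-Akt Ser473 and below for phospho-S6 Ser240/244. Multiplex or reprobe for totals, and include insulin-stimulated muscle as a positive control.

If that control is weak, check the antibody and phosphatase inhibitors using spare tissue. If both genotypes are flat but S6 phosphorylation and muscle mass rise, try days one to three with matched fasting. If only littermates respond, you may have a phenotype, so confirm deletion. Tamoxifen during overload may also delete your gene in differentiating progenitors, which could blunt Akt by impairing fusion. Evidence is mixed, so if dosing continued, check by repeating with doses ending two weeks before surgery.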